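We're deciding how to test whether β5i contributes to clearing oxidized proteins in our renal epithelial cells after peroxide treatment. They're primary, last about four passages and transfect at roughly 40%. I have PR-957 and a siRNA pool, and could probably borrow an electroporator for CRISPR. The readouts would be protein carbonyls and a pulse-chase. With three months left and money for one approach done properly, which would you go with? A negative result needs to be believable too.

I'd go with PR-957. It reaches every cell, acts within an hour or two and lets you measure how much β5i you have blocked, which is what makes a negative believable. At 40% transfection, a negative siRNA result would mean little, and CRISPR could use up your passages on optimization and waiting for existing proteasomes to turn over.

Spend the first three weeks on validation:

- Confirm mature β5i by blot, with and without peroxide, using interferon-γ-treated cells as a positive control.
- Titrate PR-957 from about 10 nM to 1 µM for one hour, then wash and lyse. Aim for at least 90% β5i inhibition with little β5 loss, using a subunit-resolving activity probe, or Ac-ANW-AMC and Ac-WLA-AMC. Check β1i too, since it is also hit as exposure increases. Set the dose in cells without interferon-γ, because kidney cells can carry β5i in intermediate proteasomes (β1-β2-β5i), which may need more PR-957 than immunoproteasomes do.
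- Try 50 to 500 µM peroxide for 30 minutes at a fixed cell density, and choose a dose that clearly raises carbonyls while keeping viability above about 85%.

Then compare vehicle, PR-957 and broad proteasome inhibition (about 1 µM epoxomicin), each with and without peroxide. Label before oxidizing, add the inhibitors for the hour before peroxide, and sample at 0, 2, 4, 8 and 24 hours. Make the pulse-chase your primary readout, since carbonyls are noisier, and measure carbonyl loss from each group's own starting level. Use at least three donors at matched passage, and bank early cells now.

For a convincing negative, show that β5i stayed inhibited throughout the chase, that epoxomicin slowed clearance, and that your confidence interval excludes an effect size chosen beforehand, say 20%. New β5i synthesis may make redosing necessary. You could then conclude that β5i activity is not required under these conditions, although β5 or the other catalytic subunits might be compensating.

If you can't find a selective dose, or get a positive worth confirming, use a more selective inhibitor such as M3258. I'd choose Cas9 ribonucleoprotein electroporation only if the question becomes whether the protein itself is needed.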